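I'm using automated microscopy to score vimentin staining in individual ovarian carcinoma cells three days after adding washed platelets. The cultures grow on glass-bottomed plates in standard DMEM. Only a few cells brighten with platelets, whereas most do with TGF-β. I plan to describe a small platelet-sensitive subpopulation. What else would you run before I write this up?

Repeat the imaging with an EGTA series from 0 to 3.5 mM, closely spaced around 2 mM and added just before the platelets. Your dim cells may be understimulated, because DMEM's 1.8 mM calcium probably permits platelet activation before contact. Roughly equimolar chelator can strengthen induction, while more than about 3 mM can suppress it. The optimum is not well established, so look for the most platelet-induced staining with unchanged buffer staining, TGF-β response and attached cell counts. Only then estimate the sensitive fraction, and avoid scoring junctions, which chelation itself disturbs.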